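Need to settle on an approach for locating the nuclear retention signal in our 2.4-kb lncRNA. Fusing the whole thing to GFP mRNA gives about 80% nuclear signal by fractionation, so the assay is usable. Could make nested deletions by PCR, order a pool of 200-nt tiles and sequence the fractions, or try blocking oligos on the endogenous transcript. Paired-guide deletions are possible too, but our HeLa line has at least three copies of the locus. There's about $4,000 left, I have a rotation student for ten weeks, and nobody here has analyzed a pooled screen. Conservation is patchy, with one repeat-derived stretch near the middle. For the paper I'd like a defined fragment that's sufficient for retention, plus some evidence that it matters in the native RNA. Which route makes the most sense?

I'd map by PCR in the GFP reporter, then test the endogenous RNA with blocking oligos. That fits ten weeks and uses an assay you already trust.

- In weeks 1 to 4, test about six overlapping 600-nt fragments, the repeat alone, and full length lacking the repeat. Fragments test sufficiency directly and reveal redundant signals. If none works alone, switch to nested deletions from both ends.
- In weeks 5 to 7, trim the best fragment toward 100 to 300 nt and delete it from the full-length fusion. Include GFP alone and a length-matched neutral insert. Make the trims in parallel and keep the shortest that stays nuclear even if longer ones fail, since a partly trimmed structure may disrupt an intact signal.
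- In weeks 8 to 10, transfect three or four fully 2′-MOE-modified blockers and two controls at roughly 25 to 100 nM. Avoid gapmers, which would degrade the RNA.

Allow roughly $1,000 for cloning, $1,500 for oligos and the rest for fractionation and qPCR. Measure total RNA and both fractions, with MALAT1 and spliced GAPDH as markers, because cytoplasmic decay can mimic retention. If the repeat wins, check your oligos for matches elsewhere.

A negative blocking result would be inconclusive, so keep paired guides as the fallback. You can avoid cloning out a triple deletion by fractionating the edited pool and comparing deleted and intact transcripts with allele-specific primers. Pooled tiles become worthwhile if you expand to many lncRNAs and find an analysis collaborator.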